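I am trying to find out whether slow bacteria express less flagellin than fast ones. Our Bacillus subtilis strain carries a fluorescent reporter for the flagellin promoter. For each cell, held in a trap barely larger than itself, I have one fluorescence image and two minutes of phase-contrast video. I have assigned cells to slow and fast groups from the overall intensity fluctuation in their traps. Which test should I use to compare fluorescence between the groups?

A tightly trapped swimmer can pass back and forth between vigorous motion and long quiet spells. Your slow group may therefore include capable cells filmed at a quiet time, which could dilute a real expression difference whichever test you choose. Rebuild the groups first.

Along each intensity trace, compute M(t), the standard deviation in a sliding 5-second window divided by that of an empty trap. Pool the values with equal weight per cell. If two modes appear, fit two Gaussians and put the threshold where their weighted densities cross. Otherwise, keep motion as a continuous variable.

Find q, each cell's fraction of windows below threshold. As untested starting cutoffs, use q above 0.9 for persistently slow, below 0.1 for persistently fast, and anything between for switching.

Now estimate fluorescence differences among these three groups, resampling cultures and cells for confidence intervals. Flag slow cells that resemble nonmotile controls. Repeat with other cutoffs and shortened videos. If the slow group is still shrinking at two minutes, record longer before linking it to flagellin.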